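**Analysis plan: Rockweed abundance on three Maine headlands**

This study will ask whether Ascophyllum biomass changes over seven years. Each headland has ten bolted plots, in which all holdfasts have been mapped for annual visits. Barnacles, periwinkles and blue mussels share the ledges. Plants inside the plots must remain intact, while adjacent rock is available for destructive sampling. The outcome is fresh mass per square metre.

Data will come from yearly readings of length (L) and, for individuals exceeding 10 cm, circumference (c) around all shoots 2–3 cm above the holdfast, at standardised height and tension. Fouling will be noted and left in place.

We forgo the better-fitting maximum circumference because intermittent mussel settlement would inflate it, imitating biomass change, and parting byssus-bound shoots would break the monitored plants. Neither effect has been quantified, so we will examine both while cleaning fouled off-plot specimens.

Approximately 200 off-plot individuals will be measured identically, cleaned and weighed. We will fit ln(mass) = a + b ln(L × c), compare it with L × c² and length alone, and test for slope differences before pooling headlands. Individuals of 2–10 cm will have a separate ln(L) model, and smaller ones will only be counted.

Back-transformed predictions will be multiplied by exp(s²/2), where s² is residual variance, summed and divided by plot area. Because individual estimates are noisy, inference will use plot totals. Duplicate readings and nearby harvested quadrats will serve as checks.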